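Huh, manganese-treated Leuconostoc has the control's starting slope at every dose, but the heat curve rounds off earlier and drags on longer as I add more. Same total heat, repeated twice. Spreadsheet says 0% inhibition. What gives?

Your spreadsheet is probably scoring only the starting slope. That combines maximal rate with nutrient affinity, whose changes can cancel, and it misses later phases. The unchanged total suggests the same sugar is fermented more slowly. Peak heat flow or time from 10% to 90% of total heat should show a dose response.

Before running anything, plot heat flow P against cumulative heat H and split it into phases at peaks and shoulders. Leaving out transitions and late tails, fit each with P = r0·H·(H0 − H)/(H0 − H + Hf), where r0 is maximal rate, H0 is heat at nutrient exhaustion, and larger Hf means lower apparent affinity. Compare r0 and Hf with the control's matching phase. Residuals should be below about 1.5% of peak power, and the two parameters can't be separated if the peak falls near or before half of H0.

I'd expect Hf to rise with dose, but that wouldn't establish a mechanism, so consider these causes:

1. Sugar uptake may be impaired. Lower affinity gives just this early rounding and long tail. With twice the sugar and adequate buffer, the curves should stay together until more heat has been released.
2. Manganese may act only after it accumulates or displaces magnesium. Pre-grow cells at the same dose and transfer them to fresh dosed medium. If the starting slope now falls, use that pre-exposure in your assay, and see whether extra magnesium rescues it.
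3. The cells may be coping less well with their own acid, or the manganese may be precipitating phosphate and weakening the buffer. Look for cloudiness in sterile dosed medium and follow pH in parallel tubes. Adding 50 to 100 mM MES and matching the starting pH, around 6.5, should shrink the effect.

Then take one clearly effective dose and test pre-exposure, extra buffer and doubled sugar side by side, each with its own untreated control. Include a sodium salt control with the same anion, because Leuconostoc tolerates a lot of manganese and high doses bring a substantial salt load. If none of these separates the causes, measure OD and residual sugar at the bend and the end. Meanwhile, you can fairly report unchanged initial rate and total heat, with dose-dependent slowing of later fermentation, adding r0 and Hf for each phase that fits well.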